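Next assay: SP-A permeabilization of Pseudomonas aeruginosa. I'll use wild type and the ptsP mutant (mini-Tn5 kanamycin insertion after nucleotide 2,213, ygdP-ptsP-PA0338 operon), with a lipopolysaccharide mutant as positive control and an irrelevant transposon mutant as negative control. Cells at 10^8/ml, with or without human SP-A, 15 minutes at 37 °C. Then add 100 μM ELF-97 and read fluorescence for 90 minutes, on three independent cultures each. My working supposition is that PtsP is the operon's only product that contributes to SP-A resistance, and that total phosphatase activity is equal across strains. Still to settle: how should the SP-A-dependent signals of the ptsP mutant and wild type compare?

Let's start with what makes the signal. ELF-97 must cross the outer membrane to reach periplasmic phosphatases. With total activity equal across strains, a faster SP-A-dependent rise means greater permeabilization, once we subtract each strain's own buffer control.

We might worry that the transposon also silences downstream PA0338. It could, but that would only change our interpretation if PA0338 contributed to resistance. Under our supposition it does not, so even complete polarity leaves the prediction intact. Complementing with ptsP alone would test that supposition later.

We should also ask whether such a late insertion disables PtsP. It falls around codon 738, near the end of a protein of roughly 760 residues. The truncated protein would need to retain most of its function to erase the difference. Since the insertion disrupts the end of the folded PEP-binding domain, impairment is more likely, although residual activity could reduce the effect.

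We therefore expect a larger SP-A-dependent signal in the ptsP mutant than in wild type, seen most clearly in the slopes before any plateau. The lipopolysaccharide mutant should also be high, and the irrelevant insertion should resemble wild type. We can predict that direction, but the fold difference must be measured.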